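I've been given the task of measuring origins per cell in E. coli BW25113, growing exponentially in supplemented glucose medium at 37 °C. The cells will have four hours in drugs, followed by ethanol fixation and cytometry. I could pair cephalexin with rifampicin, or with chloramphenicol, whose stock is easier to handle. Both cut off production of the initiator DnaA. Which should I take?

Both options cut off a supply, then leave the existing components together for hours. A mixture like that can keep reacting, so that I end up measuring what it became. Sole semen has this problem within minutes: left undiluted, it loses motility, probably because urine collected with it activates the sperm too soon.

Here the components are origins and the DnaA already made. If cells on the verge of initiating go ahead after treatment, I'll credit them with twice the origins they had. The peaks would still look excellent, because those rounds finish too.

That reasoning doesn't rank the drugs, but there is a known difference. Initiation can persist longer in chloramphenicol despite its almost immediate block on translation, probably because transcription helps origins fire and only rifampicin removes that help. The overcount can be around 25%, although other labs' results are mixed.

I'll take rifampicin at 300 µg/ml, added with cephalexin at 36 µg/ml. To see whether the difference holds in our strain, I'll treat part of the first culture with 200 µg/ml chloramphenicol plus cephalexin and compare means, recording that figure only as an upper bound.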